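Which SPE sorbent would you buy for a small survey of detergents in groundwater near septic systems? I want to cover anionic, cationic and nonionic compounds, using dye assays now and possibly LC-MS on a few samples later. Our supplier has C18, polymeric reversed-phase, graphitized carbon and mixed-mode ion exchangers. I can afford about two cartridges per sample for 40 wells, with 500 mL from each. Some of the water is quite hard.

I'd buy polymeric reversed-phase, 200 mg in 6 mL cartridges. It retains all three classes, tolerates hard water and accidental drying, and suits LC-MS.

1. Condition with 5 mL each of methanol and water, then load the 500 mL at about 5 mL/min.
2. Wash with 10 mL water to remove hardness salts, and dry for 15 minutes.
3. Elute with 10 mL methanol, then 5 mL methanol containing 2% formic acid. Rinse the empty bottle with these first, because cationics stick to the walls.
4. Freeze a fifth of the extract for LC-MS, and evaporate the rest for the assays.

Spend the remaining budget on blanks, duplicates, spikes and strong anion exchange cartridges. Passing the cationic assay portion through one in methanol removes anionic surfactants, which would otherwise mask the cationics. Cationics, in turn, can inflate cobalt thiocyanate readings of nonionics when their concentrations are comparable.

If cationics are your priority, load 250 mL on the reversed-phase and 250 mL on a mixed-mode weak cation exchanger near pH 7, washing the latter with methanol before eluting with acidified methanol. Strong cation exchangers release quaternary compounds poorly. C18 is a cheaper choice for anionics and nonionics alone. Passing its flow-through over carbon adds a partly separated cationic fraction, but carbon is fussier to elute and needs testing with your groundwater. If you use that pair, run all three dye assays on each eluate and add the amounts afterwards, since pooling brings the interfering classes back together.

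Before ordering everything, spike your hardest water with all three classes together and look for at least 70% recovery of each. Keep detergent-washed glassware out of the whole job.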